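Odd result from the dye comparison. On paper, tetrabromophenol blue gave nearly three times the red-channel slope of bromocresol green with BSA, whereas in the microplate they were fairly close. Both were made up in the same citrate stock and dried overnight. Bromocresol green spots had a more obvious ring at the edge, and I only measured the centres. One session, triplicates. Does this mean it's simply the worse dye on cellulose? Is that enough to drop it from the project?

No, don't drop it yet. The similar plate slopes and stronger ring suggest that bromocresol green's colour moved to the edge, where you weren't measuring.

1. Reanalyse your existing photos over the whole spot, including the ring, and subtract each dye's own blank. If the gap closes, migration explains it.
2. Give each dye its own buffer, as a shared one may favour one. On paper, both can do better about a pH unit above their usual recipes, and strong citrate can flatten bromocresol green's response. Start it at pH 5 in 10 mM citrate, and tetrabromophenol blue at pH 4 in 100 to 250 mM. Optima vary, so test one unit either side, in your sample matrix.
3. Repeat on two more days with fresh spots, using smaller volumes to limit the ring. Compare linear range and slope divided by blank standard deviation, rather than slope alone.

If bromocresol green still clearly loses, or the ring keeps it imprecise, drop it. Tetrabromophenol blue may well win, being the usual dipstick choice for low concentrations.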